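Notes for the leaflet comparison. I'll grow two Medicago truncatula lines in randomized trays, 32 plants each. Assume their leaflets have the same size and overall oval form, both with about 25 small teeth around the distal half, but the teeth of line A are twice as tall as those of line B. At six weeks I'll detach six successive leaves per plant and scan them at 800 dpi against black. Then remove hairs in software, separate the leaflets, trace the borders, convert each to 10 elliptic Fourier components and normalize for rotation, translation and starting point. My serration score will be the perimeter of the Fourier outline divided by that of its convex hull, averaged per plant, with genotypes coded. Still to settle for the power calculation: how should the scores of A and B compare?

A detached leaflet immediately begins losing water, and may fold or curl while awaiting the scanner. To erase a twofold difference in tooth height, however, its margin would have to roll substantially. Kept moist and scanned flat within minutes, it should retain its shape. At 800 dpi, each pixel spans about 32 µm, so the teeth should reach the traced border intact.

The next step is harsher. Ten Fourier harmonics describe undulations occurring up to about ten times per circuit of the outline. With 25 teeth on half the margin, the spacing corresponds to roughly 50 per circuit, about five times beyond that limit. The reconstruction therefore keeps the oval and discards the teeth. Taller teeth may slightly alter the low harmonics, but will not reappear as indentations. A smooth oval is convex, or nearly so, and has virtually the same perimeter as its hull.

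Both lines should therefore score approximately 1.00, with any small difference reflecting overall shape rather than serration. There is no useful effect on which to base a power calculation, and more plants will not recover it. The ratio should instead be calculated from the lightly smoothed traced border, or from roughly 120–150 harmonics, enough to capture the tooth spacing and much of the tooth shape. Overlays on a few scans will confirm that hair removal and reconstruction preserve the tips. A should then score above B, and those pilot scans can supply the effect size and between-plant variance.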